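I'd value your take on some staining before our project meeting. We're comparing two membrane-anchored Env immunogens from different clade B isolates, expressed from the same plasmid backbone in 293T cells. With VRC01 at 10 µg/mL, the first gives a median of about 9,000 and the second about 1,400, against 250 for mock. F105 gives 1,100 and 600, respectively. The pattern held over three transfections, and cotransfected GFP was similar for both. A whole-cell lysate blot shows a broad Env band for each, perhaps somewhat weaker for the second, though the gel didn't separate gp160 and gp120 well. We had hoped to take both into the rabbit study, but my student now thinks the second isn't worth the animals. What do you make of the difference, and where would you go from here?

I wouldn't drop the second yet. Both antibodies target the CD4 binding site, so you can't separate amount from recognition. After subtracting mock, it is about eightfold lower with VRC01 and only 2.4-fold lower with F105, but a well-expressed, cleaved Env can stain weakly with both, so that lower ratio needn't mean poor cleavage.

Stain with 2G12 and PGT121 to measure expression, checking that both sequences have the required glycans. Then consider these causes:

1. VRC01 binds this isolate less well, through sequence differences or shielding by the N197 glycan. Check published neutralization data, though even a sensitive isolate can stain poorly, and titrate up to 50 µg/mL alongside CD4-Ig. If other probes match between constructs, simply change your readout.
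2. Less Env reaches or stays on the surface, which a lysate blot won't reveal. If everything is low, try shortening the tail or mutating its endocytosis motif.
3. The second is more open or poorly cleaved. Compare PGT145 and PGT151 with F105 and 17b, dividing each by the expression marker after subtracting mock. Rerun the blot with surface Env on a reducing 3 to 8% Tris-acetate gel, beside an uncleaved control. Furin cotransfection can improve cleavage.
4. It sheds gp120. Check the supernatant, and consider an SOS disulfide if so.

One transfection covers all of this, with surface biotinylation as the fallback if the antibodies disagree. I'd take both into rabbits if the second shows clear trimer-specific and weak non-neutralizing binding, whatever its VRC01 signal, and redesign it if it displays mostly non-native Env.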